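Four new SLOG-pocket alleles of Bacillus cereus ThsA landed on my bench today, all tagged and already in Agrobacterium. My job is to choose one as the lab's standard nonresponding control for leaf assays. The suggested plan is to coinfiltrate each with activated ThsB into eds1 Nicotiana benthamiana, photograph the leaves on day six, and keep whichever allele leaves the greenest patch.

A green patch would not settle this, because tissue can lose part of its NAD+ and survive. A dead patch would be ambiguous too, since the allele might still sense ThsB or might no longer need it. The domain I am altering probably helps hold ThsA off, so all four are possible gain-of-function alleles.

That makes the patches without ThsB my priority. Each allele goes in at OD600 0.4 with 0.4 of empty vector, next to unstimulated wild type. N112A and vector alone will show undepleted NAD+, and a constitutive NADase will show severe loss. I will collect discs for NAD+ and tag blots around 40 hours, start leakage readings on day three and keep the photographs.

Any allele that depletes more than wild type at similar expression is out. Combining it with N112A should remove that effect.

The rest get active or glutamate-mutant ThsB, at a dose harmless alone that still activates wild type. I will keep only an allele that ignores active ThsB. If none qualifies, we will use N112A to control for catalysis and wild type with dead ThsB to control for signal.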